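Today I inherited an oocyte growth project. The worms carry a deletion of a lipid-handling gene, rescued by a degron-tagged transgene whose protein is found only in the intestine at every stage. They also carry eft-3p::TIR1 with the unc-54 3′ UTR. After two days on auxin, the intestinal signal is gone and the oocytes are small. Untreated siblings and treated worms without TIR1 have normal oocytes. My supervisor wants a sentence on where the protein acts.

Could degradation inside the oocytes explain this? With a tagged protein present in both soma and germ line, I would have to ask, because eft-3p::TIR1 can reach both. That finding varies among labs and needs checking through germ cell fluorescence, followed by germline-only and single-tissue depletions. But the deletion removes the native protein, and the sole tagged version stays in the gut. Auxin cannot take from germ cells something they never contained. I will proceed with the usual size comparison and write that, in this strain, the intestinal protein promotes oocyte growth.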